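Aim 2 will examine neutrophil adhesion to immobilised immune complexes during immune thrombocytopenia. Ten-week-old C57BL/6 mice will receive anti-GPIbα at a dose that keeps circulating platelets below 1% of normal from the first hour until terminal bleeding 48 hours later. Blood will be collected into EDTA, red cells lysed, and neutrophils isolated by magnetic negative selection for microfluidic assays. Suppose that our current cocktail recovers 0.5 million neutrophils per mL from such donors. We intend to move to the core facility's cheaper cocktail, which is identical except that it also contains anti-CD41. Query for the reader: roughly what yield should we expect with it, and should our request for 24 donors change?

Adding anti-CD41 to a negative selection cocktail removes platelets and any cells carrying enough platelet material to be captured. In ordinary blood, this can cost neutrophils through platelet-neutrophil complexes. The expected loss therefore depends on how many such complexes these particular donors supply.

Normal mouse blood contains about a billion platelets per mL, so these animals have fewer than ten million. Platelets could still outnumber neutrophils, but complex formation depends on encounter frequency, which has fallen at least a hundredfold. Collection into EDTA further suppresses calcium-dependent P-selectin binding and integrin-mediated attachment. Few new complexes should form during lysis and separation.

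The initial antibody treatment could activate platelets and leave fragments on neutrophils. However, that burst occurs in the first hour, and circulating mouse neutrophils turn over in hours to about half a day. Most cells collected at 48 hours will have entered the blood after platelets became scarce. Material already engulfed would be inaccessible to the selection antibody, and neutrophils themselves express too little CD41 for substantial direct depletion to be expected.

Any effect of thrombocytopenia on neutrophil numbers is already included in the baseline of 0.5 million per mL, since it comes from equivalent donors. Fc receptor engagement matters in an immune complex assay, but both cocktails already expose cells to antibodies, and one more with little available target is unlikely to alter adhesion. With few neutrophils removed, there is also little scope for selecting a different subpopulation.

Expect approximately 0.5 million neutrophils per mL with the cheaper cocktail. Make the switch and keep the request at 24 donors. A loss large enough to affect animal numbers is unlikely.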